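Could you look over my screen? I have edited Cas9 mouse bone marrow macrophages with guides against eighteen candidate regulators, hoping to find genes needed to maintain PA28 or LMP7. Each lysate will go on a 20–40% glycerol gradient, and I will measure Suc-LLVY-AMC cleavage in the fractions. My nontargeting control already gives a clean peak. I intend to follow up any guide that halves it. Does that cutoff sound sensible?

That cutoff could discard both kinds of hit. Macrophages lacking PA28α/β can retain nearly all their peak activity. For LMP7 loss, different labs describe decreased, unchanged or increased cleavage, and the disagreement remains unexplained.

1. First check your own preparation using wild-type, PA28-knockout and LMP7-knockout macrophages at equal protein loads.
2. Express each summed peak relative to wild type, and let the separation and replicate scatter determine any cutoff.
3. Most importantly, immunoblot all eighteen samples for both PA28β and LMP7, whatever their activity, and call depletion from those blots.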